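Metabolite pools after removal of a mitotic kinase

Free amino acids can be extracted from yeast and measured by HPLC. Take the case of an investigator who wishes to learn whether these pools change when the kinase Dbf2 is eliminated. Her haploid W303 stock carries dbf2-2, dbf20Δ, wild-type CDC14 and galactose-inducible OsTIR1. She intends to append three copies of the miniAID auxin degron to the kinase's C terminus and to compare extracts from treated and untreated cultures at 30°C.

The order of construction matters most. In this W303 genotype, one or three miniAID copies on dbf2-2 are fatal even when uninduced, principally because the nucleolus retains too much of the mitotic-exit phosphatase Cdc14.

First install CDC14-TAB6-1, a dominant allele that makes Cdc14 less tightly anchored. Next integrate 3×miniAID-kanMX, selecting on G418 at 25°C, and sequence both genes. Test growth at 30°C on glucose and on 2% raffinose with 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Suitable clones fail solely on galactose with auxin, a medium their untagged parent must tolerate. Because the new allele deregulates Cdc14, all control extracts must come from strains that share it.

A student may ask, "Can I really count on that working in her strain?" Yes. In exactly this background, the allele restores efficient growth, and induction still halts proliferation of the three-copy strain. That does not guarantee complete removal of the protein or a uniform arrest. She should build the strain this way and time her extractions by western blot.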